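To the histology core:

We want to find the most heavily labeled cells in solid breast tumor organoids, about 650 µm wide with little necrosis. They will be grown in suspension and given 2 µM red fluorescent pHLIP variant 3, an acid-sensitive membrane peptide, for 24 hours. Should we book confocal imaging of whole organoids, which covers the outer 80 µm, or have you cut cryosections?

Reply:

Imaging only the outside assumes that the strongest label lies nearest the bath. With a long exposure and a probe that tissue can hold, that isn't safe, since a small supply kept for hours can outweigh a generous one that washes away.

Here the holding would come from membrane insertion in an acidic interior. Your confocal stack could show a rim fading inward, seem to confirm poor penetration, and stop just short of the cells you want.

Choose sections. In large colorectal spheroids, your dose and timing give a moderate nonspecific rim, a trough at roughly 50-100 µm and a much brighter core, probably through retention of inserted peptide. For breast organoids this is only a suspicion, so label a parallel batch with the non-inserting control, K-pHLIP. Wash both and fix in 4% paraformaldehyde. We will cut 5 µm sections through the equator, since off-center cuts can miss the core, and plot intensity in 20 µm depth bins. If the pattern carries over, only the active peptide should climb again toward the center.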